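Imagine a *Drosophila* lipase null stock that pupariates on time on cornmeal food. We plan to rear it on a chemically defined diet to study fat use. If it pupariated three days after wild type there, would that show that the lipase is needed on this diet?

Approximately, lag = lipase effect + background effect, and both terms can change with diet. Zero lag on cornmeal therefore fixes neither term on defined food.

This is a risk to check in flies, and is established in *C. elegans*: RB2355 slows severely on HT115 bacteria but not OP50 because of background *chca-1*, rather than its listed *lev-1* deletion.

An independent null keeps the first term while replacing the second. Time one beside wild type, the stock and genotyped outcrossed lines on unmixed defined food. Credit the lipase if both alleles lag and a wild-type copy rescues.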